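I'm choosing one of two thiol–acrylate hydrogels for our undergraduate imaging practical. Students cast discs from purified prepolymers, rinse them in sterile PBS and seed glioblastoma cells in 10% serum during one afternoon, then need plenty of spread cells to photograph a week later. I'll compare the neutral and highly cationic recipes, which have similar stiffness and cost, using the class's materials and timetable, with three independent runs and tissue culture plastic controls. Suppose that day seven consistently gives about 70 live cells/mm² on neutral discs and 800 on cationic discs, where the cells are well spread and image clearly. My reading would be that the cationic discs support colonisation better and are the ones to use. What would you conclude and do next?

Let's see whether anything between casting and photography could make that difference misleading. A freshly cast disc gets only a rinse, so some unreacted material could go into the well with it. The prepolymers are purified, though, and whatever leaches out under this timetable has already had its chance to do harm in your comparison.

Then the serum arrives. A cationic surface generally collects proteins and holds cells, whereas a neutral hydrophilic gel offers little grip. Strong positive charge can also damage membranes, so some of the cells that land may die in the first day. Could the disc merely be holding corpses or stuck, rounded cells? You are counting live, well-spread cells a week later, so that explanation fails, and any early deaths have not cost you the photographs.

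Over the week, loosely attached cells are lost with any medium changes, while attached ones can divide. The final count therefore blends attachment, survival and growth, and cannot say which improved. That would matter for a claim about proliferation, but colonisation fairly covers all three. Cells on the neutral gel might have survived as floating clumps, which would still leave students little to photograph on the disc.

At the microscope, a charged gel might bind dye and obscure the cells, but you have specified clear images. Crowding is the other possibility. At 800 cells/mm², each has about 1,250 µm², equivalent to a square 35 µm across, so the field is well filled, and you can see that they still have room to spread.

Finally, would the result carry over to the class? You will have used its materials and schedule, obtained a roughly elevenfold difference consistently in three independent runs, and had plastic controls to show the cells were healthy. Similar stiffness and cost leave no competing reason to prefer the neutral recipe.

On those results I would be confident in your reading. The cationic discs support colonisation better under your conditions, so adopt them and write the protocol you tested into the class handout.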